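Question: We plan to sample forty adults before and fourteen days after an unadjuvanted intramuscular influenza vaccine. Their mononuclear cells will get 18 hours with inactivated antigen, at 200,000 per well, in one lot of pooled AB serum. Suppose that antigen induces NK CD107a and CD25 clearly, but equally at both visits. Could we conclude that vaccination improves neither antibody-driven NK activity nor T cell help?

Best answer: Many would ask whether you sampled too late, but two weeks is well placed to catch enhancement before it fades.

Consider instead which parts of the culture come from the person you treated. When an assay supplies a response's main driver from an outside stock, the response can look the same however much that driver changes in the subject.

Your stock is serum from adults who have met influenza before. Its IgG supports both markers at both visits, while your donors' new plasma antibodies are washed away during cell isolation. Nor does flat CD25 rule out help. In this system it happens to depend on IgG and type I interferon, and not detectably on IL-2. Both of your negative conclusions could therefore be false.

To test antibodies, put each donor's pre- and post-vaccination plasma on the same baseline cells with split antigen, and read CD107a at six hours. Keep vaccine types separate. Increases can occur after intramuscular vaccination, but post-vaccination plasma can also lower CD107a for unexplained reasons, so establish the direction yourself.

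To test help, pass part of your serum lot through protein G, confirm roughly 95–98% loss of specific IgG by ELISA, and measure IFN-γ in 10% intact and depleted serum. Subtract the no-antigen controls and compare visits within each medium, stratifying by cytomegalovirus status because seropositive donors show little boost. Findings vary between labs, so verify that depletion lowers CD107a and CD25 but spares IFN-γ, and that anti-IL-2 lowers IFN-γ against an isotype control.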